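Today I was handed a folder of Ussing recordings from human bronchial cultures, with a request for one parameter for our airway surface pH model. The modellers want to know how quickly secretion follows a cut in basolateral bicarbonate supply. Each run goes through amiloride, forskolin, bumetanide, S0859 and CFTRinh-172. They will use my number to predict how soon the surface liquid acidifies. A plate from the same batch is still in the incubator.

If I fit from the S0859 mark, I could build a false lag into their model. In these cultures the drug briefly pushes current upward, hiding the start of the fall. The bump survives CFTR block and is sensitive to CaCCinh-A01, which points to calcium-activated chloride channels. That evidence is thin, so I need to see it in our cells.

I'll repeat the sequence on spare inserts with CFTRinh-172 added before forskolin, alongside a vehicle control. Then I'll fit the old recordings, from the end of the bump onward, as a plateau plus A·exp(−t/τ), and see whether τ holds when I start later.

Could I subtract the baseline-corrected control instead? I can if it comes back to where it began. If it ends lower, I'd be deleting real inhibition. New runs with apical CaCCinh-A01 are another option, once I've shown that my dose removes the bump and leaves CFTR current alone.

If an unsuppressed bump hides most of the fall, the modellers get only plateau inhibition. Otherwise I'll warn them that τ includes drug access, and that carbonic anhydrase keeps supplying bicarbonate.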